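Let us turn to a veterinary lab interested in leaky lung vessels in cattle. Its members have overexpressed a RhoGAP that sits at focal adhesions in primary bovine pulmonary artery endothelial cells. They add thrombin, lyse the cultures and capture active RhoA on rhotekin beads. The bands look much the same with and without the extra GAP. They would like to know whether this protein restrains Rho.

Each band pools Rho from every part of the cell, so activation elsewhere can hide suppression at the basal membrane. DLC1 can behave this way in endothelium. For this GAP, you have to look.

Express dT-2xrGBD, a sensor that moves to endogenous active Rho, and film the basal surface by total internal reflection fluorescence microscopy. Divide each cell's background-subtracted intensity two minutes after thrombin by its prestimulus mean. If GFP and catalytically dead controls rise while the active GAP stays flat, you have found inhibition that the beads missed.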